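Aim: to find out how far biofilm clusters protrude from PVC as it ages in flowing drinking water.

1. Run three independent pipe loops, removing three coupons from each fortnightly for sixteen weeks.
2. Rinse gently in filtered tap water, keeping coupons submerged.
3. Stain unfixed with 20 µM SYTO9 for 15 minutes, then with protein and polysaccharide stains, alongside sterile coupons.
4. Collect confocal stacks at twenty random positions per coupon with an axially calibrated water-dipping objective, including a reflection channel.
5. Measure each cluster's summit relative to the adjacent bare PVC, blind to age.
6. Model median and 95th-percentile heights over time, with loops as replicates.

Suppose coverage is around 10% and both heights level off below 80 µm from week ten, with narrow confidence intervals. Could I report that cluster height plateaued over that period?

An apparent plateau could arise if tall clusters were lost or shortened somewhere between the pipe and the measurement, so handling is the first place to look. Drying, fixation and passage through a meniscus can all flatten or strip biofilm. Your coupons stay submerged and unfixed, and the dipping objective avoids a coverslip. Clusters grown under flow should also tolerate a gentle rinse in the same kind of water.

Limited stain penetration and fading signal with depth could matter in thick clusters, but they would mainly hide the interior and base. You need only the summit, which the stains and light reach first, and the neighbouring PVC. At around 10% coverage there should be plenty of exposed surface to locate by reflection. The protein and polysaccharide stains reduce the chance of missing a cap of matrix with few cells, while sterile coupons reveal signal from the plastic itself.

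An optical ceiling also seems unlikely. Heights below 80 µm are well within the usual working distance of a dipping objective, the axial scale is calibrated, and a summit cut off by the end of a stack would be evident in the images. Random fields could miss very rare towers, but your claim concerns the median and 95th percentile, with 180 fields at each time point. Finally, clusters may keep growing and then shed their tops into the flow. That would be a real cause of stable protrusion, although it means that steady height does not imply steady biomass or halted growth.

I would go ahead as planned, and I am fairly confident that the risk of an artificial plateau is low. With intervals narrow enough to exclude a meaningful continuing rise, you can report that median and 95th-percentile cluster height above the PVC plateaued from week ten to week sixteen under the water and flow conditions in these loops.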